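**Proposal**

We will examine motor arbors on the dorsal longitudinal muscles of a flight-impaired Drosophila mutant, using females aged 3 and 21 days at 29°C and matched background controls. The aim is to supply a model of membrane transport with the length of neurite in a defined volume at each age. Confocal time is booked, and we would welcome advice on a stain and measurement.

**Review**

The natural choice is anti-HRP tracing, and I considered whether it would let appearance substitute for performance. That inflates success when a structure looks sound but fails a further test, as with plant chromosomes that seem repaired in the first meiotic division and fragment in the second. In aging flight mutants, arbors often persist or grow while losing Synapsin and dPak, so length can conceal synaptic decline.

That error requires an inference from membrane to synapses, and this proposal makes none. The model needs neurite length itself, and a branch counts whatever its boutons contain. Use anti-HRP, image the same region of fiber D through thirty 1 µm slices, and trace all neurites. Report length at each age for the mutant and its background.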